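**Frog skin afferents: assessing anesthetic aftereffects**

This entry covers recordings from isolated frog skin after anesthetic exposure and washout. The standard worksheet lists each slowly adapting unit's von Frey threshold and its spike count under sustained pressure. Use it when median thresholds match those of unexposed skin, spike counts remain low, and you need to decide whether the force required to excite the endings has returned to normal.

1. Leave recovery undecided for now, because a substantially elevated threshold can still round up to the same filament.
2. Drive a feedback-controlled probe into the most sensitive spot with continuously rising force, so that no forces are skipped.
3. Match tip and ramp rate between groups, since both influence threshold.
4. Record force at the first evoked spike, which gives an unrounded threshold.
5. Declare recovery only if the group difference's confidence interval excludes meaningful elevation, because nonsignificance alone cannot.
6. Compare filaments on those units, as evidence favoring ramps is indirect.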